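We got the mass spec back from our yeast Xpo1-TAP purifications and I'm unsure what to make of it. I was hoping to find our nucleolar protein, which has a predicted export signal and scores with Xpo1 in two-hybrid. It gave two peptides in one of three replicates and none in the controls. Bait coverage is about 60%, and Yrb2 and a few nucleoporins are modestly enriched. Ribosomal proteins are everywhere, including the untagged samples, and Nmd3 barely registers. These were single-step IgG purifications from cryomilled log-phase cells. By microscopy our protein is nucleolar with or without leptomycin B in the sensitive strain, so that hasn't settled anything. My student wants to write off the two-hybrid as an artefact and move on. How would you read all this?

I wouldn't write it off, because this purification couldn't have excluded your protein. Nmd3 is a well-established Xpo1 cargo, so its near absence is effectively a failed positive control. Cargo binding needs Ran-GTP, which is rapidly hydrolysed once the powder thaws. Buffer matters too: standard Tris/acetate/magnesium/Triton can lose Xpo1's pre-ribosome associations, including nucleolar ones. Good bait coverage, Yrb2 and nucleoporins show that you recovered Xpo1 and some transport machinery, while the ribosomal proteins are background. Two peptides in one replicate count for little either way.

The microscopy is also uninformative, since a protein that is already nucleolar may look identical when export is blocked. That said, predicted export signals are often false, and two-hybrid can expose a normally buried one, so your student could still be right.

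I'd do the following, in order:

1. Mutate two or three key hydrophobic residues of the signal to alanine and repeat the two-hybrid, checking expression by western. Losing the interaction supports cargo-like binding, whereas keeping it suggests another site, bridging or stickiness.
2. Repeat the purification, comparing your buffer with 25 mM sodium phosphate pH 7.2, 150 mM NaCl, 2 mM EDTA, 50 mM NaF, 0.1 mM vanadate and protease inhibitors, with NP-40 at 0.5% for lysis and 0.2% for binding and washes. This can retain pre-ribosomes without added Ran, though it may not help other cargo. Also try your buffer with 2 to 5 µM GTP-loaded Gsp1-Q71L, the hydrolysis-deficient Ran, present as the powder thaws. Leftover powder is ideal. Bind for 30 to 45 minutes, wash quickly, and blot for your protein and Nmd3 before paying for more mass spec. Check the clarified input too, since nucleolar proteins can be lost in the pellet.
3. If either is encouraging, test purified full-length protein and its signal mutant for Xpo1 binding, with and without Ran-GTP. This establishes whether binding is direct, and is also the fallback if your protein extracts poorly.
4. For evidence in cells, fuse the signal to an NLS-GFP reporter and look for leptomycin-sensitive export. A kar1 heterokaryon assay, with new synthesis shut off, can then test whether the whole protein shuttles.

If these conditions bring down Nmd3 but not your protein, despite it being soluble, and the two-hybrid ignores the mutations, I'd move on. Binding that needs both Ran-GTP and the signal would be well worth pursuing.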